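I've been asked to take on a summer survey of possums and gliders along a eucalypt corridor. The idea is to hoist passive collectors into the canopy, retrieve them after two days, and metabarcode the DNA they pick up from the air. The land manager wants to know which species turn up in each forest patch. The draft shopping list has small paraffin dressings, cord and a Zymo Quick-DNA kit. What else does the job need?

Paraffin dressings paired with Zymo catch my eye, given that the targets are wild. For winter sampling in Queensland urban wetland, that combination returns only about half the vertebrate taxa of larger, differently mounted dry cotton with DNeasy Blood & Tissue. A summer canopy may behave differently, but I should plan for a similar loss and check with a side-by-side pilot. I can't assume the grease is at fault, since size and mounting could explain it.

Replacing only the dressings won't do, because cotton barely leads under Zymo. Borrowing MagMAX is no answer either, as it can produce a list with no wildlife on it.

I'll need sterile 7.5 × 7.5 cm cotton squares and steel rings, preferably more than twelve per patch, since a dozen is unlikely to exhaust the species. I'll extract each square whole and amplify separately with Mamm02, adding human blocker, and V12S-U. Even then, an undetected glider may be present.

I'm rewriting the order around cotton and Blood & Tissue, with just enough paraffin and Zymo for the pilot.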